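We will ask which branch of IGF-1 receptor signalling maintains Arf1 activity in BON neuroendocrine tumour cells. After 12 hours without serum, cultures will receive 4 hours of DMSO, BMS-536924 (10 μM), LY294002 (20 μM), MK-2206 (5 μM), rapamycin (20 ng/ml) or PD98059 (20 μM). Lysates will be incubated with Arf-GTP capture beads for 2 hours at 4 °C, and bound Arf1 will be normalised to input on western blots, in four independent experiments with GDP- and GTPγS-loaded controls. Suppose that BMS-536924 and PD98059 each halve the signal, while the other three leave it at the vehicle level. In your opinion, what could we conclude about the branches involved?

I first wonder whether the three negative drugs actually blocked their targets. Rapamycin at 20 ng/ml is about 22 nM, against roughly nanomolar or better potency on mTORC1. MK-2206 at 5 μM is roughly tenfold or more above typical cellular half-inhibitory concentrations, and LY294002 at 20 μM is several to tenfold above. Serum-free medium leaves little protein to sequester them, and four hours is long beside dephosphorylation and Arf1 cycling, which take minutes. Both upstream drugs would have to fail to hide an Akt requirement, which I find unlikely. Phospho-Akt and phospho-S6K blots would confirm engagement.

Could the signal run out during starvation or capture? BON cells secrete IGF-1, so receptor activity can persist without serum. Arf1 hydrolyses GTP very slowly unaided, and cold and effector binding protect it further. A measurable halving also argues against exhausted signal or fully saturated beads.

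I also note that 10 μM BMS-536924 can inhibit the insulin receptor and other kinases, so its effect is less specific than receptor knockdown would be, although it fits the known autocrine loop.

I would conclude that IGF-1 receptor signalling most likely maintains about half of basal Arf1 activity through MEK–ERK, with no detectable requirement for PI3K–Akt–mTORC1 under these conditions. Combining the two active drugs should give little further reduction if they share one pathway.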